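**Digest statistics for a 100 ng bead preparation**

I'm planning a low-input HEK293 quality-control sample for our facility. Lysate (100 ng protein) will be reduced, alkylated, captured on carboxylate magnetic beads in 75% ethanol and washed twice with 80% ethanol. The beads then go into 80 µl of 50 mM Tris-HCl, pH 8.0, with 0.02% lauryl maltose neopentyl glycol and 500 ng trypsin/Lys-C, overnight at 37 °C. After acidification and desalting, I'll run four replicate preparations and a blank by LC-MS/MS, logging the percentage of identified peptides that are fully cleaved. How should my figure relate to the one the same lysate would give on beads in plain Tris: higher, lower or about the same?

The fully cleaved percentage depends on both protease activity and which peptides are recovered. A surfactant could lower it by unfolding trypsin or Lys-C, but lauryl maltose neopentyl glycol is a mild, nonionic detergent used to keep proteins folded. At 0.02%, roughly 0.2 mM, it forms micelles but lacks the denaturing action of SDS. There is also a fivefold mass excess of enzyme over substrate, at about 6 ng/µl, acting overnight. Inhibition would have to be severe to matter, and that is unlikely. The remaining missed cleavages should mostly be intrinsically slow sites, such as those beside acidic residues, in either buffer.

The detergent could also change the population being counted by reducing adsorption to beads and plastic. Better recovery of long or hydrophobic peptides may add some containing missed cleavages, but it adds fully cleaved peptides too. As a rough illustration, increasing identifications by a quarter with peptides that are 75% fully cleaved would move an 85% baseline only to 83%.

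The figure should be about the same as in plain Tris, probably within a few percentage points. Any benefit from the detergent should appear mainly in peptide signal and identification counts.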